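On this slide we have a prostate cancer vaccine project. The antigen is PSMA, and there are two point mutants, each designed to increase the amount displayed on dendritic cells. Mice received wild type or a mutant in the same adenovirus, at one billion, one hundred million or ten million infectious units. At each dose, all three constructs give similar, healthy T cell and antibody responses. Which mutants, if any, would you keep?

Keep both for now. A potent vector can make unequal antigens look equal. You will object that we titrated it. But what did we dilute? We reduced the number of transduced cells, and each of those may still make ample PSMA. That is a hypothesis with little evidence behind it, so we let an experiment decide.

We make the antigen work harder. Package each version as mRNA in lipid nanoparticles, and prime and boost intramuscularly, beginning around 1.5 µg. Try wild type first, because you want a clear response well short of the adenoviral one. Then use roughly ten mice per group, adding more for multiple comparisons. Read every response against wild-type PSMA, and calculate each platform's mutant-to-wild-type ratios with confidence intervals.

Remember, too, that mouse dendritic cells may behave differently from ours. Transduce monocyte-derived dendritic cells from about six people with all three vectors, and measure surface antigen and viability at 48 hours.

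A reproducible winner stays, provided it folds properly and is no worse in adenovirus. A mutant goes when these tests also exclude a useful improvement. Whether the winner controls tumours better needs its own experiment.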